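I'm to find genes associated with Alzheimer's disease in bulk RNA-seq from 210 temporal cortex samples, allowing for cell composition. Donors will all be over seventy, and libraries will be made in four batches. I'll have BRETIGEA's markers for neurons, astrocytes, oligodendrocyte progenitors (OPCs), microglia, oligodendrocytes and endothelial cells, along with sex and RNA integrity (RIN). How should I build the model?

Each composition covariate would be a single number distilled from a borrowed list of indicators. That makes sense if the indicators rise and fall together. If they don't, the calculation still finishes, and the answer depends on which ones happened to be listed. Six tidy columns won't tell me that I've measured six things.

Here the weak list is the OPC one. In aged cortex its markers have a median pairwise correlation near 0.1, against roughly 0.4–0.8 for the others, for reasons unknown. I can't say how far, or which way, that covariate would move my fold changes. I would, though, be claiming to have controlled for progenitor abundance with a score that changes when I change the genes.

So my default is to leave OPCs out, and I'll confirm it in our samples. First I'll take the top 100 markers per type and find their median pairwise Pearson correlation, treating 0.1 as poor and 0.4 as usable, though neither is a validated cutoff. Then I'll estimate composition 100 times from random draws of 50 of each type's top 500 markers (25 of 250 for OPCs) and correlate the runs. Any type that is both incoherent and unstable goes. I expect to fit uncorrected expression on diagnosis, batch, RIN, age, sex and the five remaining scores.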